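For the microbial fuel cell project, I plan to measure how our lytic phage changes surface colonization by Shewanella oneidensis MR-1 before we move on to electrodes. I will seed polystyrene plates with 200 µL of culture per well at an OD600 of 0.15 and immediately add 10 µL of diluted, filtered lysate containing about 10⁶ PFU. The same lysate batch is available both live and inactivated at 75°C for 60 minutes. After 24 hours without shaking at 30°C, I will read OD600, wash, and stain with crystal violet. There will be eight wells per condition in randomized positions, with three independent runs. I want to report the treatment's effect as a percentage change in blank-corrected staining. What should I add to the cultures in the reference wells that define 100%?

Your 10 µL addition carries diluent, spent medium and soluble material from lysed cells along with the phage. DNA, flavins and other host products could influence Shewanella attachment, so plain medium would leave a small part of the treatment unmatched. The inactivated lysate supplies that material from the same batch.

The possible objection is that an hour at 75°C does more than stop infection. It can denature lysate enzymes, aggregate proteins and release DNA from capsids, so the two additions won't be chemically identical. Could that altered material change colonization on its own? There may be little of it, but small amounts can condition a bare surface, and nothing you describe shows that it is neutral. Nor can we assume that the live stock carries the same background effect. If heated lysate raised staining, dividing by it would hide stimulation by live phage and exaggerate any reduction, which could mislead you about the electrodes. Results with heated stocks are mixed between laboratories, so this is a risk to check on your own plates.

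I would give the reference wells 10 µL of plain medium, the same as you use for diluting the phage, and set their mean blank-corrected staining to 100% in each run. The unmatched carryover then counts as part of the treatment, which suits a report of the preparation's overall effect. Run the heated stock at the same dilution as a third condition, and report both lysates against medium. Any effect of the heated material will then be visible directly.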